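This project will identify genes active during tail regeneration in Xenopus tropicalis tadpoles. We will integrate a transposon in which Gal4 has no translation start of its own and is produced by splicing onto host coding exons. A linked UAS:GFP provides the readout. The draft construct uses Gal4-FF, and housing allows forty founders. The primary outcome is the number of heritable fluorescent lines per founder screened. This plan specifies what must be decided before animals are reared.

Gal4-VP16 will replace Gal4-FF as the default. In zebrafish fusion traps, FF can leave small screens without lines, while VP16 has shown no overt toxicity. That evidence is limited to one backbone and may not transfer to frogs.

We will therefore inject both constructs into sibling embryos, with and without transposase, and image one stage at fixed settings. We will score any fluorescence, bright or widespread fluorescence, and malformations. Controls lacking transposase must be dark. FF will proceed only if it matches VP16 in brightness, and dimness will prompt redesign before rearing.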